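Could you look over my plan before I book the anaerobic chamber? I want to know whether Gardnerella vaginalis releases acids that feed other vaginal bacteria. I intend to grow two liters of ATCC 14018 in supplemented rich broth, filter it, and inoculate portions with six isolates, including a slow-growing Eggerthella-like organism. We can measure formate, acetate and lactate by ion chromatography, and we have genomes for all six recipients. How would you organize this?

Spent medium contains the leftover broth and whatever one particular donor strain secreted, so recipients can respond only to products that strain makes. ATCC 14018, although it is the type strain, carries a premature stop codon in pyruvate formate-lyase and makes no detectable formate. Your Eggerthella-like isolate may well consume formate, and your plan would miss that interaction. Use UPII 315-A, which secretes it, and hold off on the two liters until you have checked your stock.

1. Confirm the donor's identity. List pyruvate formate-lyase and its activating enzyme for formate, lactate dehydrogenase for lactate, and phosphate acetyltransferase and acetate kinase for acetate.
2. Align those genes with copies from other G. vaginalis genomes. Look for early stops, frameshifts and truncations in your donor, because a homology search can score a broken gene as present.
3. Grow three small anaerobic cultures for about 48 hours. Measure the acids and subtract uninoculated broth incubated alongside them.
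4. If formate is low, try about 10 and 100 mM pyruvate, watching for growth inhibition.
5. Include cultures with 1 mM sodium hypophosphite. Most of the formate should disappear if it comes from pyruvate formate-lyase, even though growth may barely change.
6. Once secretion is confirmed, scale up and filter-sterilize. Check the recipient genomes for formate dehydrogenase so that you include a likely consumer.
7. Compare formate and pH in inoculated and mock-inoculated portions, giving the slow grower about five days.
8. Test for a benefit separately, using viable counts with and without 20 mM formate.

The stop codon is the probable cause of the type strain's defect, but that is unproven, and its effect on the other acids is unknown. Measure additional isolates before calling your yields typical. Your broth concentrations will also say little about the host, where lavage rarely contains detectable formate.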